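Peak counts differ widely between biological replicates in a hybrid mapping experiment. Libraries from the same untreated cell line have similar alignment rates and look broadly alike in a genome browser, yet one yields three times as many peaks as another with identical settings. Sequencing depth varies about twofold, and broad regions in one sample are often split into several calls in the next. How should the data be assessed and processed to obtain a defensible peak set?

Unequal depth and fragmented broad peaks are the likeliest causes, followed by unequal enrichment.

1. Remove duplicates and blacklisted regions, downsample to equal usable depth, and call peaks again. Converging counts implicate depth.
2. Use MACS2 broad mode against input (broad cutoff 0.1), merging calls within about 1 kb for restriction-based maps, or less for higher-resolution methods.
3. Compare covered bases, signal correlation and the fraction of reads in a common peak set. Persistently weaker enrichment suggests a poorer immunoprecipitation, which needs repeating because deeper sequencing will not fix it.
4. Call peaks on pooled acceptable libraries, retaining regions supported by at least two replicates and depleted by RNase H.

Quantify those fixed regions using the full data, and report coverage and replicate overlap alongside peak counts.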